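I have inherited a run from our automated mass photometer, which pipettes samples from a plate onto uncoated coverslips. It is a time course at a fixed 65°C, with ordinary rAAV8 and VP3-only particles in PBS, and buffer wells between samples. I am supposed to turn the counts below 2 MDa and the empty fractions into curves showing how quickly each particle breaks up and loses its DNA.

Normally I would subtract the buffer wells, but they lack the background that accompanies capsids landing and leaving. Heated ordinary capsids stick, suppressing it, while VP3-only particles keep leaving and look more broken. Time zero therefore fails as a baseline too.

I'll keep negative masses and calculate unbinding/(binding + unbinding) in mirrored capsid windows. If low-mass counts of both signs track that ratio, I'll suspect background and require sedimentation evidence before claiming fragments. Genome-sized peaks get a nuclease test. Because full capsids may disappear preferentially, an ejection curve needs verified empty-free material or an internal standard.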